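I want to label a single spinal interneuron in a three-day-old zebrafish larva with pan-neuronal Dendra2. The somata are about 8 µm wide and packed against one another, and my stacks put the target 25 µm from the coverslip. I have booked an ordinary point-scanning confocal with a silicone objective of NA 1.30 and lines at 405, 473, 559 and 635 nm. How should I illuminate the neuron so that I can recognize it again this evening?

Switch on 473 and 635 nm together for primed conversion, which concentrates at their shared focus. The 405 nm line would redden neurons along its whole light cone. Measure 2–4 µW of blue and about 500 times more red, 1–2 mW, at the sample. With the NA 1.30 objective, sweep a 4–5 µm circle at the soma's center, using roughly 2 µs per pixel, for up to a minute. This confines conversion to around 4–8 µm axially without beam-separating optics. Afterward, take a 559 nm stack and confirm from the side that only your neuron is red.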